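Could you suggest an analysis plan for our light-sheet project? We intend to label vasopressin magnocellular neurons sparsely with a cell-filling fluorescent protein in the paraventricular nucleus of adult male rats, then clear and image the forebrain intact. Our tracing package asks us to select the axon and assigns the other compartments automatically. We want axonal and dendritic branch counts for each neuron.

Selecting one axon normally makes everything else dendrite, yet these neurons can send several axon-like processes from the soma or proximal dendrites. Override that default and follow every process through the volume.

Tag pituitary-bound main axons and their collaterals separately. Give a third tag to independently arising fibers that hold their caliber over long distances or ramify widely as fine bead chains. Name these "axon-like," as their axonal identity is unproven. Tag leftover short, finely beaded fibers as ambiguous. Export continuously traced origins and branch counts per tag, with and without the ambiguous group.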